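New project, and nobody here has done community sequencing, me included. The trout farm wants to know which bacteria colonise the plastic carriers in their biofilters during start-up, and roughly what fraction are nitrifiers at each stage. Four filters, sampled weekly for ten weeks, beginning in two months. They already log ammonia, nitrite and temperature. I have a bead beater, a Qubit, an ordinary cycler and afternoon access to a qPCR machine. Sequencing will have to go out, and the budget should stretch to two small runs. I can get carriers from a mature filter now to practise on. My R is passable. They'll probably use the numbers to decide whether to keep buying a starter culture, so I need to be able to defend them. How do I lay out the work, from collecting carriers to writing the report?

I'd use 16S sequencing to identify the colonisers and qPCR to support the nitrifier estimates.

1. Randomly assign starter to two filters and leave two without, ideally on separate water. Without untreated filters you can't judge the product, and even this reveals only large effects. Agree beforehand what improvement justifies buying it, and add nitrate logging.

2. Practise now, bead beating cut-up mature carriers with a soil or biofilm kit. Spend run one on these, blanks and a whole-cell mock community.

3. Collect three carriers per filter weekly, transport on ice and freeze, preferably at minus 80°C. Sample the starter and inlet water too.

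4. Pool two carriers per sample, keeping the third spare. Extract the 40 samples in randomised batches, each with a blank.

5. Sequence everything together, controls included, requesting V4 with updated 515F/806R primers, paired 250-base reads and about 30,000 reads each.

6. Run qPCR on the same extracts for total 16S, amoA and Nitrospira nxrB. Comammox and archaeal amoA need separate assays. Compare each group's read share with its qPCR share, allowing for gene copies per cell. Look for excesses as well as deficits, since predicted primer coverage doesn't reliably tell you which way the reads will err.

7. Analyse with DADA2, SILVA and phyloseq, treating filters as the replicates.

8. Report each filter's nitrifier share alongside its chemistry, explaining that read percentages only approximate cell fractions. Lead with days until ammonia and nitrite stay low, since that's what the farm is paying for.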